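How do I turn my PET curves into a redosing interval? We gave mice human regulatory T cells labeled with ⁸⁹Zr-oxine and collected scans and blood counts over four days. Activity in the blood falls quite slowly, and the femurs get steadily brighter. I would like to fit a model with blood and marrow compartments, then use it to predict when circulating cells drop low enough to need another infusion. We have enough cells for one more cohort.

Most people would fit those curves, perhaps adding a killed-cell control. But dying cells release zirconium that circulates and lodges in bone, so you would overestimate persistence and redose too late. Controls reveal this without removing it.

Give your next cohort deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until the last scan. It gets most released metal excreted, apparently without stripping live cells. Keep an unchelated group to estimate the background, but fit the chelated curves. Evidence is limited, so check blood values by donor-specific qPCR.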